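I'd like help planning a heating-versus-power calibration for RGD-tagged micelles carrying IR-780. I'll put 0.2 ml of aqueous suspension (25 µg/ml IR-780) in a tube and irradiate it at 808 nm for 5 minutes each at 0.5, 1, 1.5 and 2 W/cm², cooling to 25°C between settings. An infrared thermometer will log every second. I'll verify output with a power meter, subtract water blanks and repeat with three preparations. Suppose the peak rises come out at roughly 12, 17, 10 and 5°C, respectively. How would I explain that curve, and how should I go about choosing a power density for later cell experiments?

A stable absorber should give a temperature rise roughly proportional to power, so 12°C at 0.5 W/cm² predicts about 24, 36 and 48°C at the higher settings, somewhat less with evaporation. Your rises per W/cm² instead fall from 24 to 17, 6.7 and 2.5. Heat loss or optical saturation could flatten the curve, but neither would make more power produce less heating.

The sample must be losing absorbance. IR-780 is a cyanine that readily photobleaches within minutes at these intensities, and cooling does not restore it. Because you reuse one aliquot in ascending order, it has already had 15 minutes of irradiation before the 2 W/cm² run. Power is confounded with accumulated damage, which your blanks and replicates will not correct. To confirm this, compare absorption spectra before and after, or repeat 0.5 W/cm² at the end, expecting far less than 12°C.

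The apparent optimum at 1 W/cm² is therefore a product of the sequence. Recalibrate with a fresh aliquot at every power, keeping the full traces, since bleaching can make the temperature peak and fall within a run. Use the medium, volume, plate and dye concentration intended for your cells, starting at 37°C. Then choose the lowest power that holds your target temperature for the required time, roughly 42–45°C for mild hyperthermia or 50°C for ablation, while leaving laser-only control cells unharmed.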